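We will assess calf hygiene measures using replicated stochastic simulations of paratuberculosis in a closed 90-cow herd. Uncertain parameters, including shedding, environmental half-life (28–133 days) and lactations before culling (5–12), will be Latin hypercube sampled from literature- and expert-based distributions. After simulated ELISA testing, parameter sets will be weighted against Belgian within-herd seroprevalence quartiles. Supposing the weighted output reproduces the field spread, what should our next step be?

I'll start with the bacteria leaving an infected cow. They reach calves through faeces, colostrum, milk or the uterus, or remain in the environment, where they decay or are removed. Infected calves may be sold or die before shedding, and survivors usually take years to seroconvert. Culling removes some first, and the ELISA misses many of the rest. The final number is therefore only a fraction of the infections, but simulated testing puts it on the same footing as the Belgian data, provided the ages tested and the treatment of seronegative herds match the survey. That includes runs where infection dies out in the closed herd.

Could the match simply have been built in through narrow input distributions? They would have to confine the unweighted output to roughly the field quartiles already. With half-life spanning almost fivefold, lactations more than twofold, and chance transmission among only 90 cows, I think that unlikely. Comparing weighted and unweighted output will show it at no extra simulation cost, and even close agreement would only mean that the survey added little information.

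I also wonder what gets lost along the way, since a positive ELISA carries no record of the infection route. High shedding with short survival could fit as well as low shedding with long survival, and the two might respond differently to hygiene. That matters if it reverses the ranking of measures, but retaining the whole weighted ensemble carries this uncertainty into the comparison.

So I would go ahead with the hygiene scenarios. I'd run each measure and an unchanged baseline on the same parameter sets, keeping the calibration weights fixed, for long enough to cover several herd turnovers. I'd report weighted differences in true prevalence, seroprevalence and probability of elimination, and identify which parameters, if any, change the preferred measure.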